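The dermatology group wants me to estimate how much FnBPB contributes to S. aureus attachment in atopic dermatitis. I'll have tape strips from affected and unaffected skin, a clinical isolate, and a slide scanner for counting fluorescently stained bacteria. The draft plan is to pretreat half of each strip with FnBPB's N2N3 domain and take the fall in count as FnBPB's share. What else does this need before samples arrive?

What catches my eye is that FnBPB's own domain is the only blocker. On healthy corneocytes it causes no measurable fall in FnBPB-mediated adherence, and apparently the bacteria clump. ClfB N2N3, which shares loricrin as a ligand, does cause a fall. That holds for a strain lacking ClfB with FnBPB on a multicopy plasmid. I have diseased skin and native expression, so I need a pilot before I let an unchanged count mean anything.

The isolate needs thought too. It probably makes ClfB, in which case inhibition by ClfB N2N3 could just be ClfB blocking itself. I'll ask for an FnBPB-expressing strain without ClfB or other redundant adhesins, plus its FnBPB-negative partner.

For each donor and skin site, I'll quarter a strip. One piece stays untreated, and the others get FnBPB N2N3, ClfB N2N3 or ClfA N2N3. ClfA is a suitable nonbinding control on healthy cells, and the pilot will show whether it leaves counts alone on these. A second strip takes the FnBPB-negative strain.

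Each domain goes on as 100 µL at 6 µM for 40 minutes at room temperature. I'll wash with 1 mL of PBS, dry for five minutes, and add 100 µL of exponential-phase bacteria at OD600 1.0 in PBS. After one hour at 37 °C, I'll rinse, stain and scan under coded names. I must inspect the images for clumps, since the software could count a cluster as one object.

Every treatment gets compared with its own untreated quarter. A block may be incomplete, so the size of FnBPB's contribution in this background will come from the matched strains, with blocking as support.

If FnBPB N2N3 lowers counts without clumps and ClfA changes nothing, it stays. Otherwise I'll mark its result inconclusive and use ClfB N2N3, provided that it inhibits and ClfA doesn't. I'll request both strains and all three domains now, and run the pilot on the first samples.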